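What else carries your marker? People reprogramming rat fat stromal cells into myelin-forming cells often score success with O4. But a single introduced factor, Sox10, switches O4 on in flat cells that have not fully converted. An inadequate recipe can therefore look like a good one.

People studying human retinal organoids use PROX1 to recognise horizontal neurons. Without the tumour suppressor RB1, proliferating cone precursors also display it, and their divisions are attributed to the neurons. In both settings, cells absent from the marker's original validation end up under somebody else's name.

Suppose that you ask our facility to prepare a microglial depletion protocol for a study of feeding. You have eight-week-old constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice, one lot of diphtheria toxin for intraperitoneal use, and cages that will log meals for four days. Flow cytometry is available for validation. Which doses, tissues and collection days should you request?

We would first note that cells are being chosen by markers across a much wider territory than the one that made those markers trusted. The wider the territory, the more chances another lineage has to qualify and have its effects misassigned.

Adult lung interstitial macrophages qualify here, much as the cone precursors do, because both driver genes are active in them. Any effect of their loss on feeding would be read as microglial. They also happen to respond more readily: 50 ng depletes them while sparing microglia, which are known to decline at around tenfold more.

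Request tissues on the basis of a body-wide screen of both genes, always including lung. Book groups at 0, 50, 150 and 500 ng, and toxin-treated littermates with no receptor. Collect brain and periphery together on days 1, 3, 4 and 7, and have interstitial and alveolar macrophages counted separately. Keep day 1 even if animals are scarce, because after 50 ng the lung count is back to normal within a week.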